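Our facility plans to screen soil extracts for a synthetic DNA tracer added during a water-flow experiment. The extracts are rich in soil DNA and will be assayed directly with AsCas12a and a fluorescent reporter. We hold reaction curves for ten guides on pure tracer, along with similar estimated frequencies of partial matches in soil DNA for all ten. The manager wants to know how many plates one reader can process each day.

We will first shortlist guides by the eight spacer bases beside the PAM, favoring five or more purines and then low GC content, while avoiding pyrimidine-rich and especially uracil-rich seeds. Background DNA can slow guides by severalfold different amounts despite similar partial-match frequencies, so no shared correction will convert our pure-tracer curves into plate times. Composition offers only a rough ranking and is unproven in soil DNA. We will therefore time the shortlisted guides in tracer-spiked extract, select the earliest to reach half-plateau fluorescence, and calculate daily capacity from its measured read time plus handling.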